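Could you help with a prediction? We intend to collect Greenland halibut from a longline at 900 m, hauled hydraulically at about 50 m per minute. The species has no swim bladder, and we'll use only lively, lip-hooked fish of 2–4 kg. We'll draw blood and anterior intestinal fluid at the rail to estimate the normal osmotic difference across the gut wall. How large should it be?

Decompression injury is what most people would ask about, but without a swim bladder there is no gas pocket to evert the stomach. I'd look at the long tow, mouth first. Moving an open cavity through water can flood it, shifting its contents towards whatever is outside.

Seawater has about three times the osmolality of plasma. The resting difference should be near zero, but I suspect you'll find the gut fluid well above plasma, and could mistake that for a standing osmotic burden.

In angled fish, even a short ascent probably drives seawater into the intestine, raising anterior NaCl and imitating absorption along the gut. Whether your gear does so needs checking. An excess near 100 mOsm/kg, with high Na⁺ and low Mg²⁺, would suggest it. If the halibut survive, hold most in aerated seawater at bottom temperature for nine days or more, the last four unfed and undisturbed. Take your baseline from them once values plateau, and label the rail samples as capture-affected.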